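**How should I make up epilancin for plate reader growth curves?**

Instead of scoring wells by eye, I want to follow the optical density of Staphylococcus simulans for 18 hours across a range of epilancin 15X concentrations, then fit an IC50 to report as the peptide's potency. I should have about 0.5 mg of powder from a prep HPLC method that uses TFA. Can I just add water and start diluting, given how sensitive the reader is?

**Accepted answer**

Lyophilize it from dilute HCl first. With water alone, TFA-purified epilancin 15X looks much weaker in MIC assays, and your curves measure growth inhibition too, so the same concern applies even if the IC50 shifts by a different amount. A sensitive reader cannot correct for an underperforming stock. The probable culprit is trifluoroacetate that clings to basic residues during normal drying.

Take up your 0.5 mg in roughly 1.5 mL of 2 mM HCl, snap-freeze it in liquid nitrogen and leave it on the lyophilizer overnight. Complete at least three such cycles, which will take most of a working week. Keep the acid dilute, as the dehydroamino acids can suffer in much stronger HCl.

Finish by dissolving the solid in sterile water and checking its intact mass. Measure the concentration at this point and use that value for your dose axis, because the original 0.5 mg no longer tells you how much peptide you have. For a sensitive strain, run twofold steps from 20 to 0.01 µM.

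Fit your IC50 from the exchanged stock, and prepare any replacement batch the same way.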